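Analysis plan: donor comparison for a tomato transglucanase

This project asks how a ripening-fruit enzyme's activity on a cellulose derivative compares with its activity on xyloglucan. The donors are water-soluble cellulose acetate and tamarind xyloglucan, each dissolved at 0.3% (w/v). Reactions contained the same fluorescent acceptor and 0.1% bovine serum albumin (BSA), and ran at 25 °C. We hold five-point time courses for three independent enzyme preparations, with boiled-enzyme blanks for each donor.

Routine BSA levels can distort a donor comparison when one donor is insoluble cellulose, such as paper or cotton. Enzyme probably becomes stuck on the fibres, and such comparisons call for a titration into percent-level BSA and a measurement of retained enzyme. Here the cellulose acetate is dissolved, as is the xyloglucan. Neither reaction contains fibres, so we will analyse the existing 0.1% BSA data in the standard way.

For each preparation and donor, we will subtract the matching blank, plot product against time, and fit a slope over the initial linear interval. We will divide the cellulose acetate slope by the xyloglucan slope within each preparation. We will then present all three ratios with their mean and spread, treating the preparation as the unit of replication.

The report will give the donor and acceptor concentrations, pH, temperature and BSA content. Its conclusion will concern relative activity on these two dissolved polymers under those conditions, and will not extend to native cellulose in the fruit wall.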